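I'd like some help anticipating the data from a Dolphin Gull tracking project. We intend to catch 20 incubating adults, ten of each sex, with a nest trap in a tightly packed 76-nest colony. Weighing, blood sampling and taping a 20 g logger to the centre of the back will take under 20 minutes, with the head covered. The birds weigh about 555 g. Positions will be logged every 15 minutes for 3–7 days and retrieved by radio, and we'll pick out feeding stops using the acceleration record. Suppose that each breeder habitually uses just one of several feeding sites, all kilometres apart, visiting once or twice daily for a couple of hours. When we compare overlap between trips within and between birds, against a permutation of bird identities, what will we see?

The signal starts with a bird commuting normally, so the first place to lose it is the nest. Capture in a dense colony can expose eggs to predators, and a failed breeder may wander. However, handling is brief and the logger is about 3.6% of body mass, a modest load. Most birds would have to abandon their feeding habits to erase the pattern, whereas a few lost nests are more plausible. Check attendance and exclude tracks after any failure.

Next, visits must become positions. A two-hour stop gives about eight fixes, and GPS error is tiny beside kilometre spacing. Some loggers may be preened off or never download, but each complete record should hold roughly 3–14 trips.

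Finally, positions become overlap. Every trip shares the colony, which would inflate overlap between birds, but selecting feeding stops leaves the colony and commuting fixes behind. Motionless feeding might be missed, though hardly for whole visits.

You should therefore see high overlap within birds and much lower average overlap between them. Between-bird values will split into near zero for different sites and high for shared ones. Shuffling identities across whole trips will mix the sites, leaving your observed contrast well beyond the permuted distribution and demonstrating individual site fidelity over those days.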